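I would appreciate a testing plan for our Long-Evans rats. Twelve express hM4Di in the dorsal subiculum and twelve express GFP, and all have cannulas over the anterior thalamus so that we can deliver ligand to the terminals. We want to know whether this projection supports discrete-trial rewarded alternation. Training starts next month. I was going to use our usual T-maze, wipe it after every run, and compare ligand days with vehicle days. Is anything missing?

Yes. Add a condition in which the maze rotates between sample and choice, and train it before the infusions begin. Inhibiting one projection leaves a rat plenty to work with, including how each arm looks and feels. Wiping deals only with odor, so your usual task could conceal the deficit. Rotation is worthwhile even though handled rats make little use of body turns, because its purpose is to stop any feature of the arms from predicting food.

You will need a rotatable maze with four matching arms and conspicuous room landmarks. The fourth arm lets the start remain in one place. Allow roughly twelve eight-trial standard sessions, followed by four or more drug-free sessions run this way:

1. With north barred, send the rat from south into a forced, rewarded visit east or west.
2. Pick it up and rotate the maze by 90° or 180°, clockwise or counterclockwise.
3. Bar the new north arm, open east and west, and bait only the side of the room it did not visit.
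4. Release it from the new south arm, after about 10 seconds if you can.
5. Count the unvisited room location as correct, even if the sampled arm now occupies it.

Balance angles, directions, and sample sides, permitting no more than two alike in succession. Using only 180° would reward following the same arm. Give standard trials equal delays and handling.

Run both groups on both tasks with ligand and vehicle, counterbalancing drug order and preferably task order. Verify similar baseline accuracy and running times, and that controls comfortably exceed chance under rotation. Examine virus by drug for each task, using Bayes factors for apparent nulls. A rotation-specific claim needs the virus-by-drug-by-task interaction.

The evidence comes from one laboratory and lacks a direct comparison with cleaning. Rotation might also work by adding difficulty, and it preserves directional cues, so avoid calling it a pure landmark test.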